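Compare something with nothing, and you measure everything it does, however ordinary. Feed a digestive enzyme to beetle larvae that lack it, and more survive. Is that all digestion? No, because an unrelated protein rescues some of them too, probably just by being a meal.

Or give calcium to a transporter in artificial membranes stripped of such ions, and watch it start up. Is that a calcium switch? Magnesium works equally well, probably by steadying the membrane. Each time, a stand-in reveals an ordinary effect.

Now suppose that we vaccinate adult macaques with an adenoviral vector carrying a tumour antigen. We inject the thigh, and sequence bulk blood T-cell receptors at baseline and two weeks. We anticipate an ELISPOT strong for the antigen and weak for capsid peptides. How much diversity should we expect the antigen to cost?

Possibly much less than the drop we see. Just as the enzyme is also food, this vaccine is also a dose of foreign particles, and clones answering those would be counted as answering the antigen.

In mice, an empty lentiviral vector can take diversity down roughly tenfold, about level with the vaccine, even when ELISPOT strongly favours the antigen. For macaques, that's grounds to check. Sequence empty-vector animals at equal depth, with matching production, dose, route and schedule, and count only the additional change. Then compare clones above 1% and V/J usage, where the antigen may show more clearly.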